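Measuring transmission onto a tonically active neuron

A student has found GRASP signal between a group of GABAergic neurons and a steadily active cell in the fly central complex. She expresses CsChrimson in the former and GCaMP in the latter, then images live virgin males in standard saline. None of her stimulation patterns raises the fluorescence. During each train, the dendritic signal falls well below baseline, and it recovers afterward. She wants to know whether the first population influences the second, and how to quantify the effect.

When a target with anatomical contacts shows no change at all, inhibition elsewhere in the living brain may be concealing its response, and the recording should be repeated in picrotoxin and CGP54626. Here the target plainly responds. A repeatable fall in calcium is what GABAergic input to an active cell should produce. The blockers would also act on the receptors that probably carry this signal. The student should therefore measure the decrease in drug-free, carbogenated saline.

First, she draws a region around the dendrites at the contact site, treating any axonal region separately. She corrects for motion and checks that the dendrites remain in focus, since movement can also dim an image.

Second, she gives each fly four trains, each lasting 5 s and consisting of 10 ms red pulses at 40 Hz, with 20 s between trains.

Third, she repeats the procedure in virgin males without retinal or without the CsChrimson driver. This is the essential comparison, because it separates transmission from effects of the light itself. Roughly 10-20 animals per group is a reasonable target.

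Fourth, she computes ΔF/F = (F − F0)/F0, using the average between 10 s and 0.2 s before onset as F0. She integrates from onset through 1 s past offset, relative to the last prestimulus second, and retains the negative sign.

Finally, she averages trials within animals and tests the group differences by Mann-Whitney tests with Holm correction.

A decrease that follows the stimulus and is absent in controls supports a functional inhibitory pathway. Whether that pathway crosses only one synapse requires further evidence.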